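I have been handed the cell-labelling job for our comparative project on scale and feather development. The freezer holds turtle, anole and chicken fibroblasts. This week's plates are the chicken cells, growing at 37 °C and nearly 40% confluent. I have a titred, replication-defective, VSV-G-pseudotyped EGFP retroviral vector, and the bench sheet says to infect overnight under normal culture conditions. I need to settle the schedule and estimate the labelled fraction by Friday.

A hurried plan would treat these like our reptile cultures and add a needless temperature comparison. Cells grown near 26 °C can need a night at 37 °C because the vector performs badly in the cool. My chicken cells are at 37 °C already, so I will follow the sheet. I will add vector with 4–8 µg/mL polybrene, change the medium after 16 hours, and use the same incubator throughout. On day three, I will divide live green cells by total live cells, gating against an uninfected well.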